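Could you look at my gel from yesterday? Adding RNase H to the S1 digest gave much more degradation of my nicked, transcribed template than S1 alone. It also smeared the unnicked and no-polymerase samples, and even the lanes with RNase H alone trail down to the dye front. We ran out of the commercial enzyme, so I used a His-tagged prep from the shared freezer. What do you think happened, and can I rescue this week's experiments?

Going by your description, the His-tagged prep is very likely contaminated with a DNase. RNase H cuts only the RNA in hybrids, so it should leave untranscribed DNA intact. The extra degradation therefore tells you nothing about R-loops, although your S1-only lanes may still be usable.

You can probably rescue the week:

1. Incubate 200 ng of untranscribed plasmid for 30 minutes at 37 °C with buffer alone, with the prep, and with the prep plus excess EDTA. Smearing that needs the prep and is blocked by EDTA confirms a metal-dependent nuclease. If buffer alone smears, replace the buffer and water.
2. Order or borrow commercial RNase H today. Repurifying the prep would probably take longer, and EDTA is no workaround because RNase H also needs magnesium.
3. Discard samples that received the prep, and repeat from untreated aliquots or fresh transcriptions. Treat with clean RNase H first, clean up, then add S1, since their buffers differ. Hybrid-dependent S1 cleavage should decrease on unnicked DNA. With a nontemplate nick, even clean RNase H may increase it, because the displaced strand can fold on itself and leave the template exposed. Include a simultaneous digest, since that gap may close, and trust the increase only if it requires both nicking and transcription.
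4. If no replacement arrives, titrate the prep down and look for a dose that removes hybrids without nicking supercoiled plasmid. Treat those results as provisional, since even a few nicks create S1 targets.

Meanwhile, carry on with the S1-only comparisons, and label the shared tube to warn the next user.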